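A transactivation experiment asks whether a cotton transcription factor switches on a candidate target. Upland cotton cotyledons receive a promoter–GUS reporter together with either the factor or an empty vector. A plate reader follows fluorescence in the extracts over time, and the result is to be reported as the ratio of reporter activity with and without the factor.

As a simple model, write each measured rate as M = B + D × P × W. Here B is background, D is delivery efficiency, P is promoter activity, and W is the effect of infection on that promoter.

Subtracting B and taking a ratio cancels D, provided delivery is equal. However, when D is small, the denominator disappears into background noise. Moreover, W cancels only if infection affects both treatments equally. We therefore need ample delivery with tolerable stress.

The bacterial strain strongly affects both. LBA4404 offers approximately ten times the signal of the familiar GV3101 and four times that of EHA105, but provokes the most wound transcription. The procedure follows from this tradeoff.

1. Put every plasmid in LBA4404 if the denominator is faint. Choose EHA105 if the factor or target participates in stress responses.

2. Hold delivery steady by suspending cells at a total OD600 of 0.8–1.0 in half-strength MS, pH 5.8, containing 3% sucrose and 165 µM acetosyringone.

3. Degas briefly, add 0.01% Tween 20, and inoculate uniformly. Keep 0.03–0.05% Silwet L-77 for insufficient signal, since it also stimulates wound genes. These additives are tuned for EHA105 and need checking with LBA4404.

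4. Pilot the strongest and faintest combinations at three, four and five days. Select the day when healthy tissue best separates the faintest from B.

5. Use intron-containing GUS to eliminate bacterial activity, and sample at least three seedlings per combination, averaging pieces of one cotyledon. Express M as 4-MU per minute per milligram of protein, then subtract the matching promoterless control in the same strain before dividing.

6. Assess stress by qRT-PCR. With ΔCt = Ct(GhWRKY40) − Ct(GhUBQ7), induction is 2^(−ΔΔCt), where ΔΔCt is inoculated minus untreated ΔCt. Recheck any W-box-dependent effect under gentler conditions.

The strain ratios rest on little evidence. Verify them in your pilot, and compare all three strains for signal and stress in any new host or tissue.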